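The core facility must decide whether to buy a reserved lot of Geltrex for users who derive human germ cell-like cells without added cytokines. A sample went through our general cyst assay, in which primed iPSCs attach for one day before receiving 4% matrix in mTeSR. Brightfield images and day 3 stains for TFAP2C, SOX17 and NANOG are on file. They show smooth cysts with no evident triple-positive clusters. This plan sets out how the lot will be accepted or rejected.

The existing images will not count against the lot. Even good matrix, first applied at 24 hours, produces epiblast-like or amniotic cysts lacking germ cell-like cells. A fair test needs an early overlay, which lets these cells develop beside amnion-like neighbours.

We will run the candidate and a working lot in parallel. Wells coated with 1% Geltrex will receive 30,000 cells/cm² in mTeSR with 10 µM Y-27632. Cold-mixed 4% Geltrex will follow at 2, 12 or 24 hours from seeding. Both earlier overlays must contain 10 µM Y-27632. At 24 hours, all wells will move to inhibitor-free overlay, refreshed daily.

The endpoint will be triple-positive cells as a share of all cells on day 3. Irregular cyst shape will serve only as supporting evidence. We expect the 2-hour condition to perform best, but will choose by counts because the window has been mapped only coarsely.

We will accept the lot if it repeatedly yields a few percent, comparable to the reference. If both lots fail, we will check actual timing and matrix concentration before deciding.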